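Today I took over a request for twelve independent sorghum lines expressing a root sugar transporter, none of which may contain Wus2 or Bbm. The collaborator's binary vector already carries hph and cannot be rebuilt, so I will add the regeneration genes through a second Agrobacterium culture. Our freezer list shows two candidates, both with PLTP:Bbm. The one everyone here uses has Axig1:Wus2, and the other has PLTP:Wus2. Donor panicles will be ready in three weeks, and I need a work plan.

I am tempted by the familiar stock, but which cell has to regenerate? It is one that receives the transporter and no morphogenes. Another cell must make enough WUS protein to stimulate it from outside. Axig1 earned its reputation in single vectors, where weak expression is enough, and here it could leave me with no lines. I will take the PLTP:Wus2 stock and verify its promoter before anything else. The case against Axig1 is suggestive rather than settled, so spare embryos can go to a direct comparison.

Both plasmids will go into separate cultures of thymidine-auxotrophic LBA4404 with the accessory virulence plasmid. I will combine them at OD550 0.7, nine parts transporter to one part morphogene. A week of co-cultivation and a week of rest will precede maturation on 20 mg/L hygromycin.

At roughly one usable event per ten embryos, twelve lines need 120 embryos, which I will double and revise after the first batch. I will count only transporter-positive, marker-positive, morphogene-negative plants with distinct T-DNA junctions. Early fluorescence would tell me only about delivery.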